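Valinomycin's job is to remove a membrane's voltage, so that an enzyme pushing charge against it gives itself away by accelerating. With one nitric oxide reductase, though, the compound also slows the enzyme itself, and the acceleration can vanish.

Streptomycin's job in leaves is to halt repair of the photosynthetic machinery. It also delays clearance of a protective pigment, apparently indirectly. What these cases share is a reagent with more consequences than its job description lists.

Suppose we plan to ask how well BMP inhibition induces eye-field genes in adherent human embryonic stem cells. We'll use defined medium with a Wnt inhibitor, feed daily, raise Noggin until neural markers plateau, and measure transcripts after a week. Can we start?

We are also trusting a reagent's label, so any second action will hide inside our answer. The candidate here is Activin/Nodal inhibition. In Xenopus caps, truncated type II BMP receptor can suppress that pathway before BMP is fully blocked, and Noggin can suppress both too. In caps, dual blockade promotes retina. In adherent human cells, for untested reasons, sustaining it can repress eye-field genes. Noggin might thus mask its own benefit, as valinomycin does.

That is a suspicion, and results vary among labs, so run a pilot. Titrate Noggin against phospho-Smad1/5/8 and phospho-Smad2, stopping short of Smad2 suppression. If no selective dose exists, switch reagents or report dual inhibition. Then compare eye-field expression and retina formation with control medium, Noggin, the Activin/Nodal inhibitor SB431542, and both.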